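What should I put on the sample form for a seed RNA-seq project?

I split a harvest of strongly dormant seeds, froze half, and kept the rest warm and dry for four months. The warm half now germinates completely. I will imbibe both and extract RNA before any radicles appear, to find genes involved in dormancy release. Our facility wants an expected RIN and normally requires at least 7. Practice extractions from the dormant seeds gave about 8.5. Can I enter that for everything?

Entering 8.5 throughout could overstate the quality of your afterripened samples by about two units, and the facility might then reject that entire group. Full germination does not guarantee intact RNA. Warm storage probably damages the ribosomal RNA that RIN mainly reflects, and seeds heading toward germination also break down stored transcripts, although neither explanation is proven. Do not expect early imbibition to close the gap.

1. Give two forecasts: about 8.5 for dormant seeds and about 6.5 for afterripened seeds. Confirm them with a pilot extraction. The estimate rests on one red rice genotype under one storage regime, so your species and conditions may give a different gap.

2. Most importantly, get the facility to agree now to accept values near 6. Choose one library method that tolerates partly degraded RNA, and use it for both groups.

3. Extract the groups side by side. If the afterripened replicates are uniformly lower, the dormant controls are intact and germination is complete, you probably have a treatment effect that repeating the extraction will not fix. Troubleshoot if the controls also drop, replicates scatter, or values fall well below 6.

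4. Add a second incubation for both lots, such as several days at a temperature too cold for germination. RIN will track dormancy status, so simply including it as a covariate can remove real signal. A second group with low RIN gives you something to check against.

5. After sequencing, compare the number of expressed genes, the most abundant transcripts and sample clustering. If the first two hold steady and only one afterripened group diverges strongly, degradation is unlikely to be driving that divergence. Individual transcripts could still be biased.

6. Keep storage in mind when reading the gene list. Raised fermentation and respiration transcripts may indicate recovery from storage rather than dormancy release.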